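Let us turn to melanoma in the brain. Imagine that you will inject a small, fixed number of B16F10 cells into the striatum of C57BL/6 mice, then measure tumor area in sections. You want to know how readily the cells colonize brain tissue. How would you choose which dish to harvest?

Most people would take the fullest dish and find its black pellet reassuring. But in C57BL/6 skin, at least one B16F10 stock gives smaller day 12 tumors from black pellets than from gray to white ones. We do not know whether that carries over to the brain. To find out, you would inject equal viable numbers of each into about five mice per group and compare growth. For our experiment, take the inexpensive precaution. Harvest before 80% confluence, try a new vial if the culture darkens, and inject pale, viable cells.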